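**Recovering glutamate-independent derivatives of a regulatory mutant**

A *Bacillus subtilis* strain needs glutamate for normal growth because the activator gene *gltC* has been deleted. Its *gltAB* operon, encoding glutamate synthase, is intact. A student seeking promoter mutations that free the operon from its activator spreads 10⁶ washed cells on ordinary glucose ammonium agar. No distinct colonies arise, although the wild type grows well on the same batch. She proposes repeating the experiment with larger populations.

Her proposal is sound. Empty plates call for a change of recipe when the native enzyme is gone and an inefficient substitute must take over. A strain deleted for *gltAB*, for instance, may need about five times the standard ammonium before suppressors that use aspartase will appear.

Here *gltAB* is intact. The desired mutants will express the normal enzyme, and the wild-type control shows that the agar supplies enough ammonium for it. The likely limitation is that a million cells seldom include a particular promoter change.

She should grow several independent cultures with glutamate, wash them, and spread 10⁸ to 10⁹ cells from each on the same selective agar. Dilutions on supplemented plates will give viable counts. After several days at 37°C, she should purify colonies that stand out from any background and sequence the *gltAB* promoter, bearing in mind that some may carry changes elsewhere. Moving each promoter mutation into a fresh *gltC* mutant will show whether it is sufficient.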